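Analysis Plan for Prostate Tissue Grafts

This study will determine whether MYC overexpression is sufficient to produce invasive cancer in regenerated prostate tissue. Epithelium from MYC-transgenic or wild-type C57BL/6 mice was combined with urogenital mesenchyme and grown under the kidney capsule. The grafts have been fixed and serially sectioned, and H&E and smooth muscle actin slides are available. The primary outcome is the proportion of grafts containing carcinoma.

A graft will count as positive only when infiltrating glands lack all p63 staining at two levels, with benign glands staining normally. Actin loss will not qualify, because MYC-driven cribriform lesions can lose their muscle yet retain basal cells and remain noninvasive. Buds extending from them into stroma will be tallied separately as apparent microinvasion, even when their nuclei are less atypical than those of intraepithelial lesions. These criteria rest on descriptions of intact FVB prostates, so we will first revalidate them in pilot grafts, comparing calls made with and without p63.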